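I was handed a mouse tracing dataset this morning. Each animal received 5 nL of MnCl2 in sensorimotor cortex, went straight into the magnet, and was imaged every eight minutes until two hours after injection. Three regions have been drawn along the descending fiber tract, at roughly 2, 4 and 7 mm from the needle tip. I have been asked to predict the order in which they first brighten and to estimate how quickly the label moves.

These images brighten as axons carry manganese into each region. Distance would mislead me if I were comparing 6 h with 24 h, when delivery has long since begun and the source is emptying. By then a brainstem target can be fading while a nearer, relay-fed nucleus gains.

My scans cover the first two hours, though, and I am measuring onset along one tract. At about 5 mm/h, arrivals should fall near 25, 50 and 85 minutes. I will predict nearest first, plot distance against onset time, and take the slope as speed.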